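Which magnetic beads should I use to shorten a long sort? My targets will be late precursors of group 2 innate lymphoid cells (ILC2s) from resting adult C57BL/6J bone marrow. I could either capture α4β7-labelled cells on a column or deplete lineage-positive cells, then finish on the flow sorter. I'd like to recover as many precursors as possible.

Most people would capture on α4β7, the conventional progenitor marker. However, late ILC2 precursors in this marrow carry little of it, and α4β7⁺ flow gates undercount them. Your column could likewise let them escape, depending on how well it holds weakly labelled cells.

Deplete lineage-positive cells instead, then sort lineage-negative CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells. Exclude ILC2s by ST2, since CD25 misses some. Unless counting these precursors in both bound and flow-through fractions shows that few escape, skip α4β7 capture, and leave that gate off the sorter too.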